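Dear student,

A protein purifier naturally assumes that true partners will leave a sizing column together. Yet a pair held by opposite charges can separate even in ordinary low-salt buffer, because salt weakens their attraction while the column dilutes them.

An enzymologist likewise trusts a kinase complex washed on beads. But isolation probably removes the bound ADP that keeps it stalled, so ATP alone now breaks it up, and its regulators look unimportant. In both cases, handling seems to have removed something lightly held. Now consider your project.

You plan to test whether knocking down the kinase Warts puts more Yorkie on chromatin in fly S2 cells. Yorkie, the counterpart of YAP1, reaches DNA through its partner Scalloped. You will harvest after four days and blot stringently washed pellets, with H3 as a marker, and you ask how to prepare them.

Your washes resemble the column, and Yorkie the departing partner. Binding could read low enough to hide the knockdown's effect, with H3 unchanged. This can happen to mammalian YAP1, although labs differ for unknown reasons, so in flies it needs testing.

One can reload ADP, but you cannot restore a cell's original occupancy, so secure it before lysis. Rinse away the medium, give intact cells fresh 1 mM DSP in PBS for 30 minutes, and quench this crosslinker with 30 mM Tris for 15. Extract with 6 M guanidine, which should clear actin, rinse five times, and cleave with DTT at 70°C for 10 minutes. If nuclear entry alone interests you, ordinary fractionation is the place to start. Check either method against immunofluorescence, and give the chromatin experiment a sample without DSP.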